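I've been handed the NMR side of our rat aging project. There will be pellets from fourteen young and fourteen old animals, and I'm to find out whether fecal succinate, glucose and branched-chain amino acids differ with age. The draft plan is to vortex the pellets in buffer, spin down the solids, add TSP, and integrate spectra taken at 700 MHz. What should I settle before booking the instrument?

A spectrum of this supernatant is a sum of narrow metabolite lines and a broad background, largely between 1 and 5 ppm, that changes with the sample. Integration adds them together, so my weaker peaks could show a false age effect. Leftover macromolecules are the probable source, though that isn't proven.

Doubling the relaxation delay won't shrink it, and sharp TSP won't rule it out. Peak fitting mostly gives similar values for unfiltered and filtered rat samples, but I'd expect about half my unfiltered tubes to miss a 1 Hz TSP linewidth limit.

So I need 3 kDa filters, which leave little or no background. Each gets ten washes to remove glycerol, using 500 μL of water for 5 minutes at 14,000 × g. Then 350 μL of fecal water goes through at the same force for 30 minutes at 4 °C. If we want absolute values, I'll spike beforehand to measure any filter losses.

Baseline subtraction tends to put rat values below those of filtrates and would need filtered aliquots as a check anyway. I'll filter all twenty-eight.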